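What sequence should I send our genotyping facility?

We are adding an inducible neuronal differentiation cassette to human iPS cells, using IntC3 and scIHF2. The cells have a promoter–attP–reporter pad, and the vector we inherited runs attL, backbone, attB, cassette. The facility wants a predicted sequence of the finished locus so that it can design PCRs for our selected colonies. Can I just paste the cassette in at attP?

No, because primers based on that file could miss your targeted colonies. With both sites available, IntC3 tends to recombine attP with attL instead of attB, and the backbone goes in too. Linearize the vector sequence at attL and insert all of it, giving promoter, attP, backbone, attB, cassette, attL, reporter. Request PCRs from promoter to backbone and from the cassette's far end to reporter. Also send maps for attB insertion and a backbone-free circle, and have all three screened together. Evidence for this bias is slim, and your iPS cells may differ.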